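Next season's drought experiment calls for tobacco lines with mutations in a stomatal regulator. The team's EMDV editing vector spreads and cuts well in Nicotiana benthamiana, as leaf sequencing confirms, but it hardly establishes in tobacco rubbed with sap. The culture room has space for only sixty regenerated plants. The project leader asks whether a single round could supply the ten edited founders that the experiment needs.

Multiplying sixty by leaf editing would overpromise about twofold. Leaf edits accumulate in infected cells, which apparently contribute fewer shoots, so expected founders ≈ 60 × L × ½, where L is the tobacco leaf indel fraction. Ten founders thus need L above one third, with room to spare. Delivery largely determines L. Tobacco scions, although phloem sinks, typically fall short, while tobacco rootstocks edit about three times better and can reach a half or more. Therefore, graft N. benthamiana onto tobacco, heal, and inoculate the scion. These ratios are provisional, so measure L and genotype early shoots before committing.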